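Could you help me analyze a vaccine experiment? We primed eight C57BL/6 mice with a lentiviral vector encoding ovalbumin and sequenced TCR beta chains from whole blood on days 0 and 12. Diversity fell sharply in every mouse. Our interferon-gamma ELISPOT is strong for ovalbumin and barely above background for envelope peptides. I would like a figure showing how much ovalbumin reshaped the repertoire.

Blood diversity falls whenever clones expand, whether they recognize ovalbumin, particle proteins or producer-cell residues. ELISPOT sees only one cytokine and the peptides you supplied. Even with results like yours, empty vector can lower diversity about as much as vaccine, roughly tenfold.

Your figure therefore needs another group.

1. Run vaccine alongside empty vector, matching production, dose, route and schedule. Sequence both before and after injection, and downsample to equal depth.
2. From clonotype frequencies p, calculate D = exp(−Σ p ln p), then each mouse's log10(D_after/D_before). Credit ovalbumin only with the excess fall over controls.
3. Compare the summed frequency of clonotypes above 1%, and look for V and J biases recurring only in vaccinated mice. These may separate groups when diversity cannot. Judge differences against variation between mice.

Evidence for the size of the vector effect is limited, so let your controls establish it. Meanwhile, caption the figure as reduced diversity after immunization, with antigen and vector contributions unresolved. Present ELISPOT separately as evidence of an ovalbumin response.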